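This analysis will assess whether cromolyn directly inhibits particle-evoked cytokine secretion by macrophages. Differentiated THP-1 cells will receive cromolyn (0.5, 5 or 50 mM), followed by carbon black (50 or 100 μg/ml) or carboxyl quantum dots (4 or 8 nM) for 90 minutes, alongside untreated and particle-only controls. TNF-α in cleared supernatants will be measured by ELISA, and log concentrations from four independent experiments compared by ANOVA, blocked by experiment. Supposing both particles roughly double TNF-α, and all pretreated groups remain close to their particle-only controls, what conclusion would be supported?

A misleading negative result would require cromolyn to inhibit secretion while something else restored the measured TNF-α. Toxicity is one candidate, since the controls do not measure viability and 50 mM disodium cromolyn adds up to roughly 150 mOsm per litre. However, macrophages store little preformed TNF-α, so lysis over 90 minutes would supply little, and injury would more probably reduce production. Stress would also have to offset inhibition almost exactly across a hundredfold dose range, including 0.5 mM, where the osmotic change is negligible. That is unlikely.

Particles could also adsorb TNF-α or disturb the ELISA. Clearing reduces optical interference from carbon black, and each cromolyn group is compared with the same particle dose. To conceal inhibition, cromolyn would have to improve cytokine recovery by just the right amount with two quite different materials at every concentration. This is also implausible. Meanwhile, the doubling shows that 90 minutes provides a measurable response, whose complete inhibition would roughly halve the concentration.

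The supported conclusion is that cromolyn does not appreciably inhibit early particle-evoked TNF-α secretion by differentiated THP-1 cells under these conditions. Confidence intervals for the treated-to-control ratios will show how much partial inhibition remains possible, with 0.75 corresponding to loss of half the evoked response. The result argues against a direct effect on this macrophage response, while leaving other mediators, later times and primary alveolar macrophages untested.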